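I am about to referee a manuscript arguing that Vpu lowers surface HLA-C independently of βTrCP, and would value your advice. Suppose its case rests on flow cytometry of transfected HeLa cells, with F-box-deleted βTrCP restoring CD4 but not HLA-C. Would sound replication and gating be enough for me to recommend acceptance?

They would not. This construct can restore CD4 yet miss a βTrCP-dependent Vpu effect, conceivably through side effects on the measurement.

Request separate tests with MLN4924 (1 μM, 24 hours) and dominant-negative Cullin1 (100 ng per 35 mm dish), with and without Vpu, alongside CD4, vehicle and vector controls. If either restores HLA-C, require a sequence-verified knockout of both paralogs and individual add-backs, since Vpu favors βTrCP2 for degrading CD4 and tetherin. Downregulation that largely disappears and then returns would overturn their conclusion. On the evidence you describe, recommend major revision.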